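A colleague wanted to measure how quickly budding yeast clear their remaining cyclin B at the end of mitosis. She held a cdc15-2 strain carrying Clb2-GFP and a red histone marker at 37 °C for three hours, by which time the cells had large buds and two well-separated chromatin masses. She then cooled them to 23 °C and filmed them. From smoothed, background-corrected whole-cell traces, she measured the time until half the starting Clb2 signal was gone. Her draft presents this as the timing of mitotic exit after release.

Her interpretation is sound. A three-hour arrest followed by release does resemble the nocodazole washout experiment, in which falling Clb2 is easily overinterpreted. There, the spindle has been dismantled, kinetochores need up to an hour to reattach, and cells frequently begin destroying cyclin before attachment is complete. Calling that decline checkpoint satisfaction requires separate evidence.

The deciding observation here is the pair of separated chromatin masses. These cells had already passed through anaphase on working spindles. They were held by an inactive mitotic exit network, and there was no backlog of unattached kinetochores to resolve on cooling. Restoring Cdc15 function allows sustained Cdc14 release and destruction of the remaining Clb2, which is exactly the process she set out to time.

She can keep the analysis as it is, with no additional reporter. The figure should show the distribution of single-cell times and the median for each independent culture. Its legend should define time zero as the temperature shift and state how many cells had not reached half their starting signal when filming ended.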